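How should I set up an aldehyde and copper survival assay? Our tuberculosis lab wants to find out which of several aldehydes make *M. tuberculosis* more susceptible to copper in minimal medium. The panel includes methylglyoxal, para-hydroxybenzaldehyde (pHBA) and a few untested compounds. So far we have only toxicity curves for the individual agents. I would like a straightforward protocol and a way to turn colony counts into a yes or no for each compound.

Each colony comes from a cell that survived the whole sequence of exposures, so your counts reflect both what was in the well and the cells' condition when copper arrived. Changing the order can reverse the answer.

Methylglyoxal increases killing when it accompanies copper, but expect extra survivors if it goes in beforehand. With pHBA, adding it 24 hours ahead increases killing, and adding it simultaneously appears to reduce killing. Any single schedule could therefore discard a real sensitizer. For your panel, use two.

1. The day before copper, prepare washed, declumped cells in Sauton's medium at an OD580 of 0.08. Dispense about 200 µL per well for both schedules.
2. Dose the pretreatment wells now. Use 1.2 mM for pHBA and individually nontoxic doses for the others.
3. After 24 hours, add CuSO4 to both sets, and give the simultaneous wells their freshly diluted aldehydes. Always use a copper series, initially around 30 µM, because partial killing varies between experiments.
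4. Carry untreated, copper-only and aldehyde-only controls through each schedule, with identical time in minimal medium.
5. Incubate for 10 days at 37°C. Plate from undiluted to roughly 10⁻⁶ so that you can count an effect in either direction.
6. Score each schedule and copper dose as I = log10(combination / aldehyde only) − log10(copper only / untreated). Negative scores mean sensitization, and positive scores mean protection.
7. Confirm that aldehyde alone does not change counts, that copper alone leaves countable survivors and that independent experiments agree in sign. Express counts below detection as bounds.

A "yes" must name its schedule, and a "no" requires testing both.

The known pattern comes from just two aldehydes in one virulent laboratory strain background. Sensitization is the better supported part, while the size and cause of protection remain unknown. Recheck both schedules in another strain or medium, and do not assume that the results extend to other stresses or to infection.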